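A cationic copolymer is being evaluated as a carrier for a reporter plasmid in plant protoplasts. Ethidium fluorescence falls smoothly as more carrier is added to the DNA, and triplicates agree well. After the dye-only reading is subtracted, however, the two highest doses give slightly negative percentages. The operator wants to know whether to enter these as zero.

Do not round them to zero. The likely cause is that the carrier quenches ethidium, making the dye-only blank too large. The positive percentages may be too low as well, and even a well equal to dye alone may hold accessible DNA.

To fix this, rerun the plate with a DNA-free blank for every carrier concentration, matching dye, buffer, incubation and any heating. Read those blanks (P), the complexes (S), dye alone (B) and free DNA with dye (D). Check quenching with q = 1 − P/B, then report relative dye accessibility as 100 × (S − P)/(D − B). A single blank is adequate only if q is zero within error at all doses.

PNIPAm-graft-PEG-block-polylysine can remove about a quarter of the dye's fluorescence unaided. Evidence for that size is limited, so rely on your own q.

Treat the existing values as provisional. The correction is itself approximate, since bound and free carrier may quench differently. Look for a plateau in the new curve, and verify binding by gel retardation.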